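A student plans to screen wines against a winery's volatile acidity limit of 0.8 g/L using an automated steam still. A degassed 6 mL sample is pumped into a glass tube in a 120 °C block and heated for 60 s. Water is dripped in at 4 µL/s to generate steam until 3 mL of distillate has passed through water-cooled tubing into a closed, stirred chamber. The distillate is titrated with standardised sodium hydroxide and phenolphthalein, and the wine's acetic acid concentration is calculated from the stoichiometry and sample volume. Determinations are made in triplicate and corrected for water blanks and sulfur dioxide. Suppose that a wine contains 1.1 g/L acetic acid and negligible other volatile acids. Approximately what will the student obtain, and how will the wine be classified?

Let's start with what the titration sees, which is only the acid that reaches the receiving chamber. The calculation assumes that this is all the acetic acid in our 6 mL of wine, about 6.6 mg or 0.11 mmol. Could anything else consume hydroxide? Carbon dioxide and sulfur dioxide could, but we have degassed and corrected for them, and tartaric and malic acids stay behind unless the sample splashes over. A wine without acetic acid should therefore read close to zero.

Now let's ask what could hide the signal. Acetic acid is less volatile than water, and the vapour above a dilute solution carries only roughly 0.7 times the liquid's acid concentration. We are collecting just half a sample volume. If the dripping water keeps the volume constant, we recover 1 − exp(−0.7 × 3/6), or about 30%. If the sample simply boils down to half, we recover 1 − 0.5^0.7, or about 38%. Ethanol takes up part of the early distillate, which tends to lower these figures. The 120 °C block doesn't rescue us, because the liquid stays near its boiling point while water remains.

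How much loss could we tolerate? To read above the limit, we need 0.8/1.1, or 73% recovery, about twice our estimate. Water blanks cannot reveal the shortfall, and the triplicates could agree beautifully while all leaving the same fraction behind.

So we expect roughly 0.3 to 0.4 g/L, and the wine will wrongly pass the 0.8 g/L limit. To fix this, we should run acetic acid standards in about 12% ethanol through the identical cycle, calibrate against them, and check with a spiked wine. Alternatively, we can collect much more distillate, roughly 30 to 40 mL at constant sample volume, and confirm near-complete recovery.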